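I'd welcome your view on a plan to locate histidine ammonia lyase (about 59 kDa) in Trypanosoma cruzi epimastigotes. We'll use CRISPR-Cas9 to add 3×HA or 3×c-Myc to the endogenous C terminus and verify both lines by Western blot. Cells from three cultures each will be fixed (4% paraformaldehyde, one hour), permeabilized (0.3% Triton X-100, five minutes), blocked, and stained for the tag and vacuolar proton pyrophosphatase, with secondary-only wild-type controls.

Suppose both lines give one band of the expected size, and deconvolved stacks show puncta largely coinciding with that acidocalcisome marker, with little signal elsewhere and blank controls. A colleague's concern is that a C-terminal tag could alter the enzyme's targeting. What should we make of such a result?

Let's imagine that the acidocalcisome assignment turns out wrong, and trace how we could have been fooled. Both tags occupy the same terminus, so their agreement excludes a quirk of one epitope but cannot exclude a masked targeting signal. A correctly sized band wouldn't reveal that either. The obvious candidate in a trypanosome is a C-terminal glycosomal import tripeptide, which must sit at the very end to work.

What would we see if we had blocked one? We would expect the enzyme to be stranded in the cytosol. Losing an ER retention signal could send it onward through the secretory pathway, but that requires an ER-resident enzyme, which is implausible for a histidine ammonia lyase. To explain our images, two different short tags would have to redirect most of the protein, expressed from its own locus, into the same specific organelle. That is much less likely than its belonging there.

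We could also be fooled by the staining, because secondary-only controls cannot see off-target primary binding or bleed-through from the pyrophosphatase channel. However, two unrelated tag antibodies would have to recognize the same wrong compartment while each giving a single correct band. Bleed-through would have to supply nearly all the tag signal, which is unlikely with well-separated dyes imaged sequentially. Wild-type cells stained with both primaries would check both possibilities for the cost of a coverslip per tag.

We should therefore read this result as good evidence that histidine ammonia lyase resides mainly at acidocalcisomes in epimastigotes. Your colleague's concern would carry real weight if we saw diffuse staining or disagreement between the lines, but it fits this pattern poorly, and we needn't retag before drawing the conclusion. We just shouldn't claim that these images distinguish the lumen from the membrane surface or exclude a small cytosolic pool.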